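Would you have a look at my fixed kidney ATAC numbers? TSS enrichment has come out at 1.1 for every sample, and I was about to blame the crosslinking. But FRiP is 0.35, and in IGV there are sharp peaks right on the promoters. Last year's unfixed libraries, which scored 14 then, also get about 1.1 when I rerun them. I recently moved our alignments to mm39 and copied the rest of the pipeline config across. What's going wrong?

Your TSS annotation is almost certainly still on the old assembly, presumably mm10. Against mm39 alignments, those coordinates mostly miss real promoters, giving a flat score near 1. The old libraries dropping from 14, plus your good FRiP and promoter peaks, clears the crosslinking.

Rebuild the TSS BED from a GRCm39 GTF (GENCODE M26 or later), taking the end coordinate for minus-strand genes. Load both BEDs in IGV and check that the new one sits on your peaks, then rerun one of last year's libraries, which should return to roughly 14. If it stays flat, check that chromosome names match and that cached results aren't being reused.

Update the blacklist, chromosome sizes and peak annotation too, and redo any steps that used the old files.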